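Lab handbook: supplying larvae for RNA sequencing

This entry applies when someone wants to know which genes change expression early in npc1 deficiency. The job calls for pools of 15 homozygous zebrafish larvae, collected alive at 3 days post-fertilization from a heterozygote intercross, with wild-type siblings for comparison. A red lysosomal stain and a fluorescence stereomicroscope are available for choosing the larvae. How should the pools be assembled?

The expression comparison depends on pool purity, and purity depends chiefly on step 2.

1. Rinse larvae raised at 28.5°C twice, then stain for 1 hour in darkness with LysoTracker Red DND-99, 1:1000 in egg water. This labels acidic organelles.
2. Rinse three times and leave in dye-free egg water for 2 hours. Freshly stained mutants are only slightly brighter than siblings, so picking early mixes genotypes and dilutes expression differences. After the wait, mutant olfactory placodes remain strongly stained and sibling placodes do not. This timing is established for hg37. With another allele, start there and genotype a trial batch before paying for sequencing.
3. Anesthetize in 0.16 mg/ml tricaine and mount in 3% methylcellulose to hold the heads still.
4. Keep larvae with strongly red placodes, because nearly all are homozygotes, against a quarter of the unsorted clutch.
5. Genotype prospective controls individually, because dim larvae include carriers and an unknown share of the mutants.
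6. Make control pools from confirmed wild types, and each mutant pool from 15 larvae whose placodes are still bright at 2 hours.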